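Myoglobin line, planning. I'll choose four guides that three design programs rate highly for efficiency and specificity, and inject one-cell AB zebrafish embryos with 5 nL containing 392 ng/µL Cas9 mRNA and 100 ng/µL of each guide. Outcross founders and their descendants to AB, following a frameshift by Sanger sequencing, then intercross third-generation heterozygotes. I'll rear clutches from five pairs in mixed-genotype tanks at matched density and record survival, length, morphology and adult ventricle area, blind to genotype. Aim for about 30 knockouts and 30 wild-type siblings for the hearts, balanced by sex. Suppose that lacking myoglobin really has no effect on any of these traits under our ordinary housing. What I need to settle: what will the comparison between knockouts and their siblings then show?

Four guides at this dose give Cas9 several chances to cut elsewhere, so a founder could carry a mutation in another gene. To bias the comparison, though, it would have to persist through the outcrosses, affect one of these traits and travel with the myoglobin frameshift. High-specificity guides make exonic off-target cuts uncommon, and each outcross halves the chance of retaining an unlinked mutation. Any that remain will segregate equally into knockouts and wild-type siblings. Only a closely linked hit would track genotype, which is a remote prospect across 25 chromosome pairs and no reason to change the plan.

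I therefore expect knockouts to be indistinguishable from their siblings. Genotypes should stay near 1:2:1 into adulthood, with similar survival, overlapping lengths and normal morphology. Ventricle area in roughly 30 fish per group should differ only by sampling noise, with shared tanks, sex balance and blind scoring keeping the comparison fair. I'll report the differences with confidence intervals, as no detectable effect of myoglobin loss under ordinary housing.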